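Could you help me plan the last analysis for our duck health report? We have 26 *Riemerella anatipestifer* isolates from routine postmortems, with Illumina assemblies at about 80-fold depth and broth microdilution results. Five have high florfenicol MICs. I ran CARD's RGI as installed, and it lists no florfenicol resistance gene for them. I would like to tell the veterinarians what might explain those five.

Most people would first sequence deeper or hunt for a new mechanism. Both are premature, because RGI may have found a familiar gene and withheld it. Anything below its gene-specific bitscore cutoff is labeled Loose and omitted. In the related *Flavobacterium psychrophilum*, that can hide an intact floR with 99% protein identity. Extra reads cannot raise the score of a correctly assembled gene.

Start by reanalyzing all 26 assemblies with `rgi main --include_loose`. Whatever their label, retain protein homolog hits that reach 80% identity, measure 80–120% of reference length, and align over most of it. These limits are provisional, so also examine hits whose `Best_Hit_Bitscore` narrowly misses `Pass_Bitscore`.

Next, put all 26 through ResFinder without demanding exact matches. Accept intact genes on which the tools agree, and align disputed ones directly.

Finally, compare the calls with your MICs. I cannot predict whether this will explain your five. If it does not, explore accessory genes as separate candidates, and report floR as "not detected" under your stated versions and thresholds.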